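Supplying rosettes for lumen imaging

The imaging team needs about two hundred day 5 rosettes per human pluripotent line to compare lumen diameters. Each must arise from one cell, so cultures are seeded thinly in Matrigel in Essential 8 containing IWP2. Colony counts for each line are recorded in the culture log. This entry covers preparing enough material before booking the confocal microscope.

1. Seed with both 1% (w/v) serum albumin and 10 µM Y-27632, retaining IWP2. In this albumin-free medium, ROCK inhibition alone lets many would-be rosette founders die.
2. Substitute 10% CloneR for the pair if preferred, because it protects about equally well.
3. Verify the benefit in your line, because laboratories have had mixed outcomes. Run triplicates of inhibitor only, albumin only, the combination and CloneR.
4. Book imaging from the fresh day 5 counts, since logged yields obtained with inhibitor alone may be misleadingly low.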